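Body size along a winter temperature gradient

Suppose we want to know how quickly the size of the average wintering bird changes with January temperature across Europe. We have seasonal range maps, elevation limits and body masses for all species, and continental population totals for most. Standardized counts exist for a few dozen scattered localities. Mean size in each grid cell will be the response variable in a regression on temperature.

The temperature coefficient inherits the errors of the size map, so settle the map first. Overlay winter ranges, trimmed by elevation, on an equal-area grid. For a cell containing S species, calculate Σlog(mass)/S, including species without population totals.

Weighting by population divided by range area may seem closer to "the average bird." However, that ratio assigns a species the same density everywhere, so it can dominate cells where it is actually scarce. The resulting error may then be mistaken for a climate effect. Equal weights introduce little bias as long as local abundance is nearly unrelated to size.

Check that condition by correlating log count with log mass within each locality. Then regress mapped means on count-weighted means from widely spaced, held-out localities, reporting R² and slope. Change weights only if doing so improves this validation on identical species sets. The check matters because support comes mostly from North American winter birds.

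Finally, fit the temperature regression. Mapped gradients may be less than half as steep as real ones, so the coefficient probably understates the true change.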